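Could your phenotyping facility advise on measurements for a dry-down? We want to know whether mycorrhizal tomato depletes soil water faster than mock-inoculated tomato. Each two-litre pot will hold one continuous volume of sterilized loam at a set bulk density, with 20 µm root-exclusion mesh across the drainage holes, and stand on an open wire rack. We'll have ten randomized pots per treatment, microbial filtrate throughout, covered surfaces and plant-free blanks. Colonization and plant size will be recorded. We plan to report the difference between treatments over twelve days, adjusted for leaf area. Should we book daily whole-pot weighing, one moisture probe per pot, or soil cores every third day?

With one continuous soil volume and a covered surface, nearly all the water leaving each pot after drainage stops will pass through the plant. The mesh needs a thought, because 20 µm openings stop roots but admit hyphae. On a wet bench or capillary mat, that could give the mycorrhizal plants an outside water supply. Here the hyphae would emerge into air beneath a wire rack, with nothing to draw on. The open holes allow a little evaporation, as will gaps in the covers, and the plant-free blanks estimate that loss.

Sterilizing loam can release nutrients and alter its structure, but both treatments receive the same soil at the same bulk density. The filtrate reduces differences in the accompanying microbes. The fungus itself may change plant size, which your leaf-area adjustment addresses, and it may change aggregation and water retention. Altered retention would complicate a claim about soil water potential, but a gram of water lost remains a gram in either treatment.

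Each measurement also acts on the pot. Coring removes soil, cuts roots and hyphae, and opens channels for drying. Repeated in two litres, it would damage the network whose effect you want to measure. A probe disturbs less, but it senses a small region, depends on contact with soil that may shrink as it dries, and responds to local root density. Since colonization can change root distribution, a probe could show a treatment difference even when total depletion is equal. Weighing only requires lifting the pot briefly, and it captures the whole volume. It does count plant growth as retained water, but fresh mass gained is normally a few percent of the water transpired, and only the difference in growth between treatments affects the comparison.

Daily losses should be tens of grams or more while the soil is moist, well within the resolution of an ordinary balance. Daily readings will also reveal an early difference even if both groups end up equally dry by day twelve. Book daily whole-pot weighing, with the design as it stands.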